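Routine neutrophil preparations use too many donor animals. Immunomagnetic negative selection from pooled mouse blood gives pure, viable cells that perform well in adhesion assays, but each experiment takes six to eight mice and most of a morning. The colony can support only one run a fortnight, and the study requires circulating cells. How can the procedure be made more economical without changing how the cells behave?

Keep the isolation and shrink the assay, since using fewer cells is the change least likely to alter their behaviour. Half-area or 384-well plates read by microscopy need roughly 5,000 to 20,000 cells per well, which could bring a run down to two or three mice. For adhesion under flow, use narrower channels at the same wall shear stress.

Then recover more from each donor:

- Pilot platelet depletion, since platelet-bound neutrophils can be lost during selection. Yield may double, though the gain is uncertain. With ethics approval, give anti-GPIbα (about 2 µg/g intravenously) the day before bleeding, unless donors must also supply platelets. Watch human FcγRIIA transgenics for shock.
- Collect by terminal cardiac puncture into anticoagulant-wetted syringes, aiming for 0.8 to 1 mL.
- Count neutrophils before lysis, after lysis and after selection to find the largest loss.
- Minimise transfers, use polypropylene tubes and scale reagents within the kit's limits.
- Use surplus colony animals of matching genotype, age and sex.

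Fewer donors will also shorten the morning, especially with a second person processing the blood. Avoid G-CSF mobilisation, inflammatory elicitation and marrow cells, because these change maturity or activation.

Validate by running both assay formats from your next full pool, comparing resting and stimulated adhesion. If you deplete platelets or alter the isolation, compare recovery, adhesion, CD11b and CD62L against controls. Should numbers remain limiting, whole-blood microfluidic assays can work from one undepleted mouse, although platelets and red cells then contribute to adhesion.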